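An enzyme tethered to zeolite particles by a peptide stays on through ordinary washes. Yet after mild crosslinking, a releasing solution can still strip much of it away, probably because too few links join the proteins. Anyone assaying only the particles could mistake departed enzyme for dead enzyme.

Surface scientists meet a related problem when they deposit ionic liquids on thin carbon films. The film may be complete at the outset, but a large dose can shift or lift it. Droplets supposedly reporting on carbon then sit on the support beneath.

Although the forces differ, both attachments pass an early inspection and fail in the liquid that follows.

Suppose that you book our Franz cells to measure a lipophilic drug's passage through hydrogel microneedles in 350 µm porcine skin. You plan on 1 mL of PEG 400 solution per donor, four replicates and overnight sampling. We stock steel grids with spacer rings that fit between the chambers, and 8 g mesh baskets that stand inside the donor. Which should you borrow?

Your array, like the enzyme or the carbon, must stay attached after liquid arrives, and a good insertion doesn't guarantee that. The basket can let the needles out. Because this hydrogel draws its water from skin and barely swells in PEG 400, an early escape gives a replicate with no delivery. Your average falls, and a useful formulation may be dropped.

Borrow the grids, since the remedy here is mechanical. Set the 0.5 mm spacer around the array so that it can swell. Support the skin on dental wax, press the array in for 30 seconds, and cover it with the grid. Add the donor chamber and clamp the entire stack before pouring in the formulation. Start sampling by 15 minutes. Most arrays stay fully inserted this way, but inspect each for swollen, embedded needles before accepting its data.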